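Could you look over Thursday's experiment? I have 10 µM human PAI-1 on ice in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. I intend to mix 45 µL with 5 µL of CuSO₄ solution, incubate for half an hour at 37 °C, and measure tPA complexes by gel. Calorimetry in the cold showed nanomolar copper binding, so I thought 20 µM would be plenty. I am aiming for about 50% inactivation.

Your mixture would retain 225 mM ammonium sulfate, and you should not count on so slight a dilution. This salt protects PAI-1 against copper as well as latency. The half-inactivating dose is around 150 µM at 100 mM salt but exceeds 1000 µM at 250 mM. Your nanomolar affinity cannot set the dose, since tight binding occurs at a separate, apparently protective site.

1. Leave the stock on ice in its present buffer until you start.
2. Mix 20 µL with 30 µL of copper-containing 17 mM MOPS, corrected to pH 7.4. This gives 4 µM protein and, crucially, 100 mM ammonium sulfate.
3. Cover zero and 5–1000 µM final copper, incubating for exactly 30 minutes at 37 °C.
4. Add equimolar tPA and run non-reducing SDS-PAGE.
5. Divide each background-subtracted complex signal by the incubated zero-copper signal, and read off 50% on a log concentration axis.

Those midpoints rest on limited data, so include a series at 250 mM salt to check that dilution really sensitises your preparation.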